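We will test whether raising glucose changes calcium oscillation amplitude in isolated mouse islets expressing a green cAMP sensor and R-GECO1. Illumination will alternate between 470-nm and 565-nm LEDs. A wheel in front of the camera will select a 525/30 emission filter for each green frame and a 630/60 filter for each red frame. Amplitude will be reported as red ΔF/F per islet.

Standard analysis assigns each red frame wholly to the red sensor, which might mislead when a 565-nm LED's secondary violet peak leaks through its excitation filter and the resulting green fluorescence reaches the camera. That route requires an emission filter that passes green during red exposures, as a multiband does. Our red frames will be taken through a single 630/60 band, which rejects green light however it is excited. We will therefore use background-subtracted red frames without unmixing, normalize each islet to its low-glucose baseline and compare amplitudes between conditions.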